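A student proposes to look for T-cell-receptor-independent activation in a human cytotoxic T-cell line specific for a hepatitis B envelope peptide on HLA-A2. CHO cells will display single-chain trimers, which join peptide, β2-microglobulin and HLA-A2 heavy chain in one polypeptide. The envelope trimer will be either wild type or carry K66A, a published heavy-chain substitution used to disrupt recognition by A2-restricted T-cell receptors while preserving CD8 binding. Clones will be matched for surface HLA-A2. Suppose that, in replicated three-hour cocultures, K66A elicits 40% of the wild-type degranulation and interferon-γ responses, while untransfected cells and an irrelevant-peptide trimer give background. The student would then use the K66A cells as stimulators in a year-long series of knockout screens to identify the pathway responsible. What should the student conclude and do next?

The 40% response indicates receptor-independent activation only if K66A cells offer nothing that this T-cell receptor can recognise, so the question is what those cells actually supply.

Hamster surface ligands could stimulate the line, but untransfected cells give background. CD8 binding to abundant HLA-A2 is also insufficient, since the irrelevant trimer binds CD8 and does nothing. Unequal expression is covered by matching the clones. The mutation could have created a ligand for another receptor, which remains untested, but the simpler reading is that activation needs the very peptide for which the T-cell receptor is specific.

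That leaves the question of how the receptor could still see it. K66A changes one residue in a broad contact surface, and receptors differ in their dependence on that residue. Nothing stated shows that it abolishes recognition by this line. A trimer also loads the cell with one peptide at a density far above natural presentation, so a greatly weakened interaction could still give 40% of a possibly saturated response.

The construct is also a source of antigen. Its peptide is intact, and cleavage of the linker or breakdown of the protein could release it. An A2-restricted human line will usually carry its own wild-type HLA-A2, allowing the T cells to present released peptide to one another and bypass the mutation entirely. Three hours could suffice. This is a risk, and neither negative control excludes it because neither contains the envelope peptide.

Both surviving explanations run through the T-cell receptor, so removing it tests them together. Another heavy-chain mutation would leave the peptide source in place, while a kinase inhibitor could also block a real alternative pathway.

The student should conclude that ordinary receptor-dependent recognition is much the likeliest explanation and postpone the screens, which would probably spend a year rediscovering known signalling. The next experiment is to knock out the receptor and repeat the coculture beside mock-edited cells, confirming with PMA and ionomycin that the knockouts can still respond. The K66A response will very probably disappear, and only its survival would justify screening.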